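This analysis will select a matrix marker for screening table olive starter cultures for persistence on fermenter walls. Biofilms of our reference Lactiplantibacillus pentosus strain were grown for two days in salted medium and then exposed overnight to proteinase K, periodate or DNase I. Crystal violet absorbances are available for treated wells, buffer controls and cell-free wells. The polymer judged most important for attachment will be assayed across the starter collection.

Crystal violet absorbance reflects both retained biomass and its capacity to bind dye. Protease and periodate can therefore increase staining, possibly by loosening cells that remain attached. We will calculate treated-to-control ratios after subtracting each blank, using two-sided tests. Ratios below one will nominate markers. Ratios above one will prompt attached cell counts and will not exclude a polymer. DNA remains a full candidate, since it may support two-day-old biofilms and DNase can act in salty spent medium. Because supporting evidence is sparse, we will confirm the pattern in additional strains before screening.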